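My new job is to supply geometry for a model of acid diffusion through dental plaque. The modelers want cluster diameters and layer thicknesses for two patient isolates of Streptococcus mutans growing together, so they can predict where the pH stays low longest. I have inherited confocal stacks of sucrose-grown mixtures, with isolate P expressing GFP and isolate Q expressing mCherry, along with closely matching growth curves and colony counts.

First I need each isolate in both colors, imaged alone beside its unlabeled parent. An mCherry construct can drive aggregation in one isolate without affecting the next, and matching counts say nothing about shape. If Q's clusters come from its construct, the model will predict acid pockets that the original isolate would never create. Nobody knows how common this is, so I must look.

I will grow all six strains three times independently, with fluorescent dextran and a shared counterstain in a separate channel, and take five stacks per sample. Any derivative whose form, coverage, cluster size or thickness consistently strays from the parent beyond replicate variation is out, whatever its color.

If Q-mCherry alone fails, I must replace the inherited stacks with P-mCherry plus Q-GFP, since averaging would carry the distortion into the model. If everything passes, I will check that both pairings agree. If no pair qualifies, I need new constructs.

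Only then will I export dimensions from 1:1 mixtures, with identically labeled monocultures at equal total inoculum as references.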